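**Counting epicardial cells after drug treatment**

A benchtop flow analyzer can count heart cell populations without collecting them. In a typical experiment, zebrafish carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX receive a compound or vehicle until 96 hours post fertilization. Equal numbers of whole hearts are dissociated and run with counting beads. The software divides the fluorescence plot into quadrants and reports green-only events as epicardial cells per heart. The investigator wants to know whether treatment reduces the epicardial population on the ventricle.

The green-only quadrant omits some of the very cells under investigation. A subset of ventricular epicardium has low mCherry fluorescence and falls among the apparent doublets. The remaining count is probably weighted toward the outflow tract, which can obscure a ventricular loss. Proceed as follows.

1. Establish boundaries using unlabeled hearts and each reporter alone. View the full red distribution of viable green singlets.
2. Locate the dual-labeled cells before rejecting any, because everything else depends on their identity. Acquire confocal images of intact hearts at the same stage, exposing for weak mCherry. Distinguish epicardium from neighboring muscle in single sections, and count both label classes by region.
3. Where dual-labeled cells prove epicardial, add them to the epicardial total. Score only red events without EGFP as cardiomyocytes. For a count free of outflow tract cells, remove that region before digestion.
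4. Calculate what omission would cost. Given equal recovery, O outflow tract cells and V ventricular cells yield an outflow share of O/(O+V). Omitting a fraction f of ventricular cells makes it O/[O+(1−f)V]. For illustration, an f of 0.4 lifts a 25% share to about 36%.
5. Record the dual-labeled fraction for every pool and compare it with microscopy. A large excess on the analyzer suggests true doublets.
6. Validate the gate on a sorter if one is available. The population should be rich in postnb, wt1a and aldh1a2 and poor in sarcomeric transcripts compared with cardiomyocytes. For follow-up expression comparisons, match ventricular coverage and verify that the selected animals remain affected. Do not match coverage for the count itself, where it is the outcome.

Report older green-only counts as partial counts that probably favor the outflow tract. Support for this behavior extends to just these reporters at this age, and its cause and magnitude are unsettled. Repeat the imaging for other lines or ages, and retain strict quadrants wherever epicardium lacks red signal.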